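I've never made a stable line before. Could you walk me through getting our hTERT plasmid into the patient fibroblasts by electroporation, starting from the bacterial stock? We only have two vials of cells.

Bank more cells first, and practise on ordinary fibroblasts. Thaw one vial, test for mycoplasma and freeze at least five early-passage vials.

- Streak the bacteria on the appropriate antibiotic, grow one colony for an endotoxin-free maxiprep, and verify by sequencing. Use 30°C if the plasmid has viral LTRs.
- Cut 50 µg once in the bacterial backbone, check on a gel, ethanol precipitate and dissolve in sterile TE at 1 µg/µL.
- Find the lowest drug dose that kills untransfected cells. Depending on your marker, try 0.25 to 2 µg/mL puromycin, 25 to 200 hygromycin or 100 to 800 G418.
- Mix two million growing cells with 10 µg DNA in 0.4 mL Opti-MEM in a 4 mm cuvette. Start near 250 V and 950 µF (exponential decay), optimizing beforehand with GFP.
- Plate immediately in warm medium with 15% serum. After 48 to 72 hours, select until a no-DNA control dies.
- Pool the survivors and keep them fairly dense, since sparse fibroblasts struggle. Freeze early.

Confirm telomerase by TRAP assay and growth beyond the point where untransfected cells senesce, which can take months. If two attempts fail, switch to lentiviral hTERT, with biosafety approval. It's much more efficient, so start there if your cells already grow slowly.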